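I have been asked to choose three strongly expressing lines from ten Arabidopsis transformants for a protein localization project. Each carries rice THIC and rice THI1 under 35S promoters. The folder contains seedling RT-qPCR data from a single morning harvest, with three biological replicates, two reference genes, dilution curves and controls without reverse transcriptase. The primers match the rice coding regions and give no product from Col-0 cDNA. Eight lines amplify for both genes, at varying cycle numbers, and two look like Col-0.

My first question is which RNAs contribute to these readings. When Arabidopsis carries extra copies of its own THIC and THI1, coding-region primers detect native and added messages together. Both totals can then sit near wild type while free thiamin climbs more than tenfold. The likely reason is reduced native expression, even for THI1, which lacks the riboswitch that represses THIC. Such lines have to be judged on construct-specific transcripts and separate vitamer measurements.

Here the genes come from rice, and the primers amplify nothing from Col-0. Whatever the Arabidopsis copies do, they cannot offset my signal. The existing assay already measures the transgenes alone, so I can rank the lines in the usual way.

1. I will check that the controls without reverse transcriptase are blank, since genomic DNA could pass for expression.
2. I will confirm from the dilution curves that efficiencies are close to 100%, and that the reference genes amplify consistently, including in the two negative lines.
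3. For each sample and transgene, I will calculate ΔCq as the target Cq minus the mean reference Cq.
4. I will use a weak but reliably positive line as the calibrator, because Col-0 has no signal to divide by. Subtracting its mean ΔCq gives ΔΔCq, and relative expression is 2^(−ΔΔCq).
5. I will rank the lines for each gene separately and choose three that are consistently high for both across replicates.
6. Provided their reference genes pass, I will record the two negative lines as having no detectable transgene expression and set them aside.

No new primers are needed. The request concerns expression and I am making no claim about vitamin content, so I can send the shortlist from the data in the folder.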